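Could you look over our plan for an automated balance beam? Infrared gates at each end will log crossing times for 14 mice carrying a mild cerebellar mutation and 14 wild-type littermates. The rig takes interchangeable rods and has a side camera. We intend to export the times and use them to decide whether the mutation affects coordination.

A gate logs a time whenever a mouse passes, upright or on its belly. In at least one mildly impaired line, mice often crawl at about walking speed, so their times look normal. Your gates could miss this too.

Film trials on 12, 10, 8 and 6 mm rods. Blind to genotype, label each a walk, crawl or failure, and count slips. Labs get differing results, so check your line by comparing times between styles and genotypes on each rod. If mutants walk less often despite normal times, make the fraction of attempts walked a main outcome.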